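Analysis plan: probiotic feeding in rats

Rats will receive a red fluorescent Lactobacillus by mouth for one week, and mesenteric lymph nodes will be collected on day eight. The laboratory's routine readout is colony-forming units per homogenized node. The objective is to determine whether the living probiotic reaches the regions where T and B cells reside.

Colonies arise from everything dissected, including capsule and adjoining lymphatics, which alone may contribute hundreds. Their contribution is uncertain for this organism, so we will pair plating with imaging of matched, untrimmed nodes.

Sections from several depths will be stained for B and T cells and scanned completely, edges included. Each intact bacterium will be scored as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. We will report each rat's counts and lymphoid fraction. Live entry will be considered supported only when positive cultures accompany bacteria within the lymphocyte zones.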